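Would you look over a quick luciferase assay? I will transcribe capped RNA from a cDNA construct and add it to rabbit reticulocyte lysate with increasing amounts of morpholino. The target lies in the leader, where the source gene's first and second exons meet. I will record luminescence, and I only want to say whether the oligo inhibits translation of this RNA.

Your assay can answer that. A junction target would need more attention in an embryo, where limited Xenopus evidence shows that partial pairing to pre-mRNA can cause intron retention. Your template is made from cDNA and goes straight into lysate, so there is no splicing step to disturb.

Keep RNA input constant, include a control morpholino at matching concentrations, and test a reporter lacking the target to reveal general inhibition. Run the titration, and read a selective, dose-dependent loss of light as inhibited translation of your RNA.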